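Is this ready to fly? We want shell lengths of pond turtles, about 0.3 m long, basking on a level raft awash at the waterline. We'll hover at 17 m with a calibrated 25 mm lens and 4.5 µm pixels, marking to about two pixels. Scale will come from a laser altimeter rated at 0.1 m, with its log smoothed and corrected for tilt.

Refraction would be most people's concern, but your shells are out of the water. What caught my eye was scaling from a short measured distance, since any fixed error in it becomes a large percentage of the result. With dolphins, this is probably why lengths from 16 m scatter two to three times as much as those from 40–50 m. Effective height error seems to be 0.3–0.4 m, despite a rating like yours.

Climbing only helps, though, while height error outweighs marking error, and that requires a target spanning plenty of pixels. Yours is just 0.3 m long. At 17 m, each pixel covers about 3 mm, so two pixels are 2% of a shell. A realistic height error of 0.35 m is also 2%. One rises as the other falls, and their combined effect is smallest where they are equal, which is where you already are. Go ahead at 17 m as planned.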